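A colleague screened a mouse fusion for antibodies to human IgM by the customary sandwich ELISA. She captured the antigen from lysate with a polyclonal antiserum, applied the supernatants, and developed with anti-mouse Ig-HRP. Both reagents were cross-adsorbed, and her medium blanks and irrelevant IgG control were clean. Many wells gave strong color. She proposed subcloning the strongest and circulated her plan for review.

The plan is premature, because those wells may have nothing in common except IgM secretion. An anti-human IgM coat can retain mouse IgM directly, and her conjugate would report it regardless of specificity. Adsorption on mouse Ig, largely IgG, is likely to spare the antibodies responsible. Neither of her controls contained mouse IgM, so neither could expose this.

She should rescreen with protein G-HRP, which does not detect IgM, alongside her present conjugate, which catches weak IgG hits better. The protein G plates require F(ab')2 capture antibody, as an intact goat coat would itself bind the detector. Irrelevant mouse IgM should be negative on them, and a known IgG binder positive.

She should then isotype the hits and omit lysate in a repeat. Double positives that need lysate merit confirmation on purified antigen and on IgM-bearing and IgM-free cells. IgM clones need testing on directly coated antigen.

The problem is only thinly documented and will vary by lot. Putting irrelevant mouse IgM through her original assay without lysate will show whether she has it.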